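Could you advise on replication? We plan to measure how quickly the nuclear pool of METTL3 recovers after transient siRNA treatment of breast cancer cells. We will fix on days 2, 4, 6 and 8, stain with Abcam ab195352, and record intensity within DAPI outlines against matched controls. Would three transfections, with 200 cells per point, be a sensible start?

Replicates help only if brightness follows amount, and that fails when the pool being measured has an obstructed epitope. The receptor Siglec-1, for instance, is undercounted by one antibody because sugars on its own cell hide it. Something comparable may explain why ab195352 misses most cytoplasmic METTL3 in images despite good knockdown and blot results, so that distribution studies need Proteintech 15073-1-AP, backed by fractionation and a tag.

You are measuring only the nuclear pool, which ab195352 stains well. Go ahead with three independent transfections. Hold imaging settings constant, subtract background, normalise to each day's control, and treat each transfection's mean as one replicate.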